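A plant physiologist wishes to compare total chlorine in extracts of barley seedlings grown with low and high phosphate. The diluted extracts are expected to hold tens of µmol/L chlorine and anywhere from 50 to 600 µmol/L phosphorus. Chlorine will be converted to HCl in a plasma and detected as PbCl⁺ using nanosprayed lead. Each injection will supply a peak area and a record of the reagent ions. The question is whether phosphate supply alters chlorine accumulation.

When a treatment changes the sample matrix, a calibration error can look like a biological effect. The chlorine response must therefore be measured separately in each kind of extract.

It may seem enough to divide every area by the fraction of lead reagent ions surviving at the apex. Yet these signals need not fall together. With about 20 µmol/L chlorine as chloramphenicol and 500 µmol/L phosphorus as glyphosate, reagent ions decrease by nearly a third and PbCl⁺ area by only about a tenth. The adjusted value exceeds the chlorine added by roughly 30%. This behavior is known for that mixture on one instrument, and is a possibility to check in barley. If it occurs, well-fed seedlings could appear to accumulate extra chlorine.

Begin with a 1 mmol/L lead nitrate spray and plasma oxygen at 90 mL/min. Split a representative extract from each treatment into two portions. Add 20 µmol/L chlorine to one and an equal volume of solvent to the other. Prepare a corresponding pair in clean solvent, inject them all, and calculate from the PbCl⁺ areas:

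R = (spiked extract − unspiked extract) / (spiked solvent − unspiked solvent).

The unspiked injections are indispensable. Plant extracts contain chlorine of their own, which would inflate the spiked area and conceal suppression.

Decide beforehand how far R may depart from one, keeping that allowance well below the treatment difference you hope to detect. Within it, external calibration is adequate. Outside it, dilute and measure R again, or use standard addition or matrix-matched calibration. Subtract a reagent blank carried through the extraction, and apply the dilution factor.

This approach demands more injections, and superior accuracy over reagent ion scaling remains unproven. It does avoid assuming that the two signals track each other. Treat reagent ion dips as warnings, and compare the seedlings using calibrations chosen from R.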